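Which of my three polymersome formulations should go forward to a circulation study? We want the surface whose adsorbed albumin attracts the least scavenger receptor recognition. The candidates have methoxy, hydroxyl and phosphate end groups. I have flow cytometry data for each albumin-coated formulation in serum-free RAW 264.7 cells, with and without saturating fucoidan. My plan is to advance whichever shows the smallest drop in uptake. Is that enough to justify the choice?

That ranking could select a surface that macrophages recognize well. Under your conditions, fucoidan increases uptake of bare polymersomes with all three end groups. A small drop may therefore mean that substantial blockade was offset by enhancement.

There is no established correction factor, and the evidence comes from one cell line and polymer family, so obtain a reference for each candidate.

1. Repeat the assay on washed, serum-free cells, crossing bare or coated particles with vehicle or fucoidan.
2. Subtract the corresponding cell-only signal. In each biological replicate, take R as the fucoidan median divided by the vehicle median.
3. Test whether coating and fucoidan interact on log fluorescence, and summarize with R(coated)/R(bare).

Favor candidates whose bare and coated uptake rise alike. Against a rising bare signal, a flat coated signal is suspect, and a falling one points to recognition. The summary assumes equal enhancement, so don't quote it as a receptor-mediated fraction.

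Before committing, check viability, examine albumin folding by circular dichroism, and confirm the receptor by knockdown. Also compare total uptake in serum, where the ranking may change.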